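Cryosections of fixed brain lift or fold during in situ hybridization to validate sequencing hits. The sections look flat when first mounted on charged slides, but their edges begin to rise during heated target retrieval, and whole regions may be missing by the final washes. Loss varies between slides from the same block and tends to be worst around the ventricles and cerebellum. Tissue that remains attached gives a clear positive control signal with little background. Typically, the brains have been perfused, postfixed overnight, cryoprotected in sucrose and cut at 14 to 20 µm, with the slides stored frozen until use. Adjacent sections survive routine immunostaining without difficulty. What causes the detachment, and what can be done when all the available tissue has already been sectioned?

The likeliest cause is a weak bond between section and glass that gives way during heated retrieval. Fixed tissue adheres less well than fresh frozen tissue, and residual water, sucrose or OCT makes this worse. Ventricles and cerebellar folia offer many free edges where liquid can get underneath. Variation within a block points to differences in drying, trapped air or slide quality, which gentler immunostaining would not expose.

The existing slides can usually be rescued by drying and fixing them further. Bring them to room temperature in a sealed box to avoid condensation, then air dry for 30 minutes. Rinse in PBS for 5 minutes to remove OCT, bake at 60°C for 30 to 60 minutes in a dry oven, and postfix in 4% paraformaldehyde for 15 to 30 minutes at 4°C. Dehydrate through 50%, 70% and two changes of 100% ethanol, 5 minutes each, and dry completely.

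Harsh retrieval is the next suspect. Use a steamer or bath at 95 to 99°C without bubbling, and start with 5 minutes. Afterwards, rinse in water, dip in ethanol and dry fully again. If tissue becomes ragged or nuclei look hollow after protease, shorten digestion by about a third. Wash by gentle immersion, and never pipette directly onto sections.

Test this on a few expendable slides, comparing your current method, added baking and postfixation, and those additions with shorter retrieval. Photograph them after each step to locate the loss. Include positive and negative control probes, since extra fixation and milder retrieval can reduce signal, particularly for scarce transcripts.

If sections still lift, try retrieval at 85 to 90°C, or omit it and use protease alone. The fallback is hybridization chain reaction, which generally needs no heated retrieval and works on mounted sections. For future blocks, use fresh Superfrost Plus or Plus Gold slides and dry sections for at least an hour before freezing them with desiccant.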